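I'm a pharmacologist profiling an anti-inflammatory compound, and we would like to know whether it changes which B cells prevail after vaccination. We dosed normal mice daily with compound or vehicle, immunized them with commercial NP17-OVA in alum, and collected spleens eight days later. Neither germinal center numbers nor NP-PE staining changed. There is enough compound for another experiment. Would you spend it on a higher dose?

I would keep the dose and lower the hapten loading. Your antigen hands NP-specific cells such a large avidity advantage that OVA-specific cells scarcely participate. The compound could strengthen the front-runner considerably without visibly changing your stain.

Begin without using any compound. Set up three overnight, room-temperature reactions containing OVA at 10 mg/mL in pH 8 carbonate buffer and about one, five or ten molar equivalents of NP-OSu from a 100 mM DMSO stock. Spin out precipitate and dialyze into PBS. The expression (A430/4230)/(A280/30590) gives approximate NP per protein, and you want around 3 and 9.

Try every preparation in untreated mice at 100 µg intraperitoneally, mixed 1:1 with alum. On day 8, combine OVA carrying about one biotin with streptavidin-PE at a 4.1:1 molar ratio for two hours on ice. Split each spleen between this tetramer and NP-PE, and examine live B220+ Fas+ GL7+ cells. Proceed only when you have an OVA-led response and an NP-led response, each retaining a clear second population. This matters more than anything else in the plan.

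Now run four groups, crossing vehicle and compound with the two antigens. Within each antigen, divide every mouse's frequency of the normally leading specificity by that of the other. Show the two frequencies, their total and germinal center size alongside it.

A compound that sharpens dominance should push toward OVA on the lighter antigen and toward NP on the heavier one. Movement toward NP on both would suggest something specific to that target or its repertoire. Also compare naive precursors, assay serum IgG1 against NP and OVA, and verify by ELISA that coupling has spared OVA epitopes.

Systemic dosing cannot identify the responsible cell, although deleting the drug's target in B cells would help. This approach is extrapolated from a single gene at day 8, so confirm it with independent conjugate batches. It cannot separate effects before and after germinal center entry, or assess sequence diversity and later selection.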